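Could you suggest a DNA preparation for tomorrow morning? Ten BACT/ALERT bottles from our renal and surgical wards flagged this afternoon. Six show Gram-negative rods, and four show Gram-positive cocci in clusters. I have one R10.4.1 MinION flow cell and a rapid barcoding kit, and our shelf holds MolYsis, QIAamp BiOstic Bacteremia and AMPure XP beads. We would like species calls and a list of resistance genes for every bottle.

Use BiOstic alone, starting from 1–1.5 mL of broth with no pretreatment, since it includes inhibitor removal. Leave MolYsis on the shelf. Flagged bottles typically yield around two-thirds microbial sequence already, so eliminating human DNA gains roughly 1.6-fold at best. Depleted extracts can be impure enough to ruin your only flow cell, although that does not happen everywhere.

Give any extract with A260/230 below 2.2 a 1.8× bead cleanup, and omit it if it still falls short. Barcode 200 ng each, filter human reads in software, and count their bases to confirm your host fraction.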